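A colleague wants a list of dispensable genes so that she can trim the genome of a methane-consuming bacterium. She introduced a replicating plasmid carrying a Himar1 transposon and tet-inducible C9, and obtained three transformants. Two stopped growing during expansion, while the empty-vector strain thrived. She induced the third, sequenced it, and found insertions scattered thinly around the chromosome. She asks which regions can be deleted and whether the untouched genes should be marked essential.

Rebuild the library with Himar1 E137K, under both tet and theophylline riboswitch control, before classifying any genes. In a sparse library, many dispensable genes escape insertion by chance.

The lost transformants suggest that this host cannot carry C9 long enough. Leaky expression could destroy donor plasmids or disrupt essential genes throughout expansion, although that cause has not been measured. Restoring glutamine 131 leaves roughly two fifths of C9's activity in E. coli, a cost she can offset with a larger culture. The resulting design is stable and active in Chlamydia, but needs testing here.

She should passage it under selection for the full production period beside empty-vector, transposon-only and transposase-only controls. If only the complete construct declines, she should weaken the enzyme or its translation further. Next she should test the inducers singly and together, expand independent transformants, and sequence induced and uninduced samples. Only unique transposon-chromosome junctions count, since retained plasmid can dominate the reads. Once pooled inductions stop adding sites at adequate depth, she can nominate genes for trial deletions.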